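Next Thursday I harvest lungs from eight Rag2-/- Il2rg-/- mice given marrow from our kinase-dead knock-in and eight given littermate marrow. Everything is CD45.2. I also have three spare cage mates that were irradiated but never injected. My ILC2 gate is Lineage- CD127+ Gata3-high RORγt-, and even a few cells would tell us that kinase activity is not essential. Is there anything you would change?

Harvest the three spares too, and add ST2 and CD25 antibodies to every sample. The few cells you hope for could belong to the recipients, whose lungs sometimes retain immature Gata3-high cells that pass your gate but express neither marker. Labs disagree on finding them, so let the spares show what your colony has. Accept only ST2+ CD25+ events, after verifying that they are plentiful with littermate marrow and practically absent from the spares. Knock-in counts clearly above that baseline support your conclusion. Gata3-high cells alone leave the question open.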